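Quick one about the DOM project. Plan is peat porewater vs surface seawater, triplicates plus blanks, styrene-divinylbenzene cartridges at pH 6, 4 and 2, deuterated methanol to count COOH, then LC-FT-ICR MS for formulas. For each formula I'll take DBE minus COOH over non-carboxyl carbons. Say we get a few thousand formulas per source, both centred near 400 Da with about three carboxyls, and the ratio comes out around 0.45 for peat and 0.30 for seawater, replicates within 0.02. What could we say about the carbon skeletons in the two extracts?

Each carboxyl accounts for one DBE and one carbon, so your ratio gives the remaining rings and double bonds per skeletal carbon. I did wonder about size, since the same ring gives a higher ratio in a smaller molecule. But getting from 0.45 to 0.30 that way would take 50% more skeletal carbons in seawater, and both your sets centre near 400 Da with three carboxyls. That leaves roughly 15 to 17 non-carboxyl carbons in each, depending on oxygen content. A difference of one or two carbons would move the ratio by only about 0.02 to 0.05, against a gap of 0.15, so size doesn't explain it.

Taking 16 skeletal carbons as a rough figure, peat has about seven non-carboxyl DBE per molecule and seawater about five. That gap is also far larger than your replicate spread. A benzene ring uses four DBE, so the peat average comfortably accommodates an aromatic ring plus further unsaturation, while the seawater average fits a few alicyclic rings with a double bond or carbonyl.

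You could say that, at comparable size and carboxyl content, the peat extract's skeletons carry about 50% more rings and double bonds per carbon. That is consistent with more aromatic, lignin- and tannin-derived material in peat and more saturated, carboxyl-rich alicyclic material in seawater.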